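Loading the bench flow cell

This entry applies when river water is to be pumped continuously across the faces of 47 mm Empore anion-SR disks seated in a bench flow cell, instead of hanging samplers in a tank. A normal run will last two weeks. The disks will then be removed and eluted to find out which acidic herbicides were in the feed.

Most people would first seat the disks uncovered to get the fastest uptake. However, about a week in river water can leave bare disks weakened and troublesome to process. Evidence for this is thin and confined to laboratory exposure.

1. Lay a 0.2 µm polyethersulphone membrane over each conditioned disk before clamping. Covered disks are usable for about two weeks, and acidic herbicides reach them without noticeable delay.
2. If faster uptake is essential, first run bare and covered disks from one lot together, because durability needs checking in your feed and flow.
3. Remove a few of each on days 4, 7 and 14 to bracket the likely onset. Inspect, dry and elute them.
4. If only bare disks weaken, cover them or try screens of one to four days. If both weaken, shorten the run and review the conditioning and lot. If neither weakens, bare disks are acceptable.

What makes the disks lose strength? Nobody has identified the reason, so turning down the pump is no assured remedy. Load every two-week run with membranes unless your own check clears bare disks.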